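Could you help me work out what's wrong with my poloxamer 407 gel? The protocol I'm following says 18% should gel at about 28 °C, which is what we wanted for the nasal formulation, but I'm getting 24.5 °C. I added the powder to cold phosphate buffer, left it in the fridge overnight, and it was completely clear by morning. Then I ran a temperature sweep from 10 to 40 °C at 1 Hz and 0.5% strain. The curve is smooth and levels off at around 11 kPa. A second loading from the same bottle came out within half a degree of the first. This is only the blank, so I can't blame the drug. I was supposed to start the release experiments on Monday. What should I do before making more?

Your gel sounds healthy, and my best bet is the buffer, since phosphate salts can lower gelation by several degrees. Before making more, check these against the protocol:

1. Check the solvent. If it used water or weaker buffer, match that or use less polymer.
2. Check the concentration basis. Near 18%, one percentage point shifts gelation by roughly 2 to 3 °C.
3. Match the ramp rate and gel point definition, since onset reads lower than midpoint. In a cup and bob, fast ramps can read low, possibly because the sensor trails the sample. Setups differ, so if you use one, check by slowing the ramp until the value stops moving.

If everything matches, suspect lot variation. You can probably still start Monday: dilute portions with cold buffer to 17.5, 17 and 16.5%, refrigerate overnight and rerun at 1 °C/min (slower if needed) with a solvent trap. Choose the one nearest 28 °C that is firm at 34 °C, then confirm with the drug added, which can shift it again.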